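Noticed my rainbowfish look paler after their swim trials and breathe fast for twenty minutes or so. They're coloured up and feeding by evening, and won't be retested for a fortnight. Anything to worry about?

No, that sounds like normal recovery. Rainbowfish fade readily with handling and exertion, and the fast breathing supplies the extra oxygen they need after a hard swim. Having their colour and appetite back by evening is a good sign, and a fortnight is ample rest before retesting.

You can carry on as planned, with the usual aftercare:

1. Move them in a container of water where possible, since air exposure adds stress when they are already tired.

2. Let them recover somewhere dim and well aerated, at the trial temperature, until their breathing settles. Use a lid, as rainbowfish jump.

3. Jot down how long their breathing takes to settle and whether they feed that evening. This gives you a baseline for the next round and a handy welfare record.

I would only look closer if a fish could not stay upright, was still breathing hard after a couple of hours, or was pale or off its food the next day. In that case, check oxygen and ammonia, look for scrapes from the rear grid, and leave it out of trials until it has recovered.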